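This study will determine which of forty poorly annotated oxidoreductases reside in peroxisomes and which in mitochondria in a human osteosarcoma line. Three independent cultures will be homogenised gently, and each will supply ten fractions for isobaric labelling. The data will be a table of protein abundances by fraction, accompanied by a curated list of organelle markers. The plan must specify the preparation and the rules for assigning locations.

Fractions will come from differential centrifugation. After clearing at 200 × g, we will collect nine pellets at increasing force up to 120,000 × g, plus the supernatant. An 8–18% equilibrium iodixanol workflow offers higher overall resolution in osteosarcoma cells, but leaves our two organelles closer together, though still distinguishable.

Because findings vary between laboratories, a pilot will precede labelling. Every fraction will be blotted for peroxisomal, mitochondrial, lysosomal, endosomal and endoplasmic reticulum (ER) markers. ER sediments similarly to peroxisomes, and endosomal proteins share their profile in another human line.

Each culture will occupy one multiplex, with every protein's profile scaled to total one. For each compartment pair, we will divide the mean distance between marker sets by the mean distance within them, using full profiles. Values near one indicate poor separation. Later principal components will be examined before any overlap is declared.

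Candidates will receive separate assignments only if both organelles separate reproducibly from each other and the other three compartments. Failing that, we will pilot pelleting followed by denser iodixanol, which is effective in mouse liver, or report a merged class.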